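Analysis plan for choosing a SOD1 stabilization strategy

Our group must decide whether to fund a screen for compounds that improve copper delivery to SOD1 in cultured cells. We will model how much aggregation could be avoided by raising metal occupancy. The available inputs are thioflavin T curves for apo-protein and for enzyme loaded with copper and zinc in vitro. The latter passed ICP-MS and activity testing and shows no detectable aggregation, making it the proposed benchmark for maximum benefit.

The benchmark will be validated before modeling. Loading with copper can irreversibly oxidize cysteines in an enzyme that passes both tests, so its flat curve could promise protection that cellular loading cannot deliver.

We will first obtain as-isolated SOD1 and measure its occupancy. All three preparations will undergo thiol labeling with fresh 5 kDa maleimide-PEG (3 mM reagent, 0.5 mg/ml protein, 1% SDS, pH 7, 37 °C, three hours). Reduced SDS-PAGE shifts relative to as-isolated protein will prompt a search for +32 or +48 Da species, and relabeling after reduction and reductant removal.

We will then compare aggregation at pH 7 with 0.1 M TCEP, shaking with a Teflon bead at 37 °C well beyond the usual lag of 10 to 35 hours. A portion of the benchmark will be stripped and retested.

The benchmark enters the model only if it retains its thiols and aggregates after stripping. Otherwise, the funding decision will rest on as-isolated versus apo-protein at measured occupancy. The benefit of full loading would then remain unresolved, because oxidation and extra copper could each explain the flat curve.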